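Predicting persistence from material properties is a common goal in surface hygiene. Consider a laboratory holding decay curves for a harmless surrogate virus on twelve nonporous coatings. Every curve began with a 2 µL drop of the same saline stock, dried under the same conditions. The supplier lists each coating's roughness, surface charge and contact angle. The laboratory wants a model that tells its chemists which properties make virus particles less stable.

Most analysts would begin by regressing survival time on the listed properties. Contact angle may well emerge as a strong predictor, but it also determines the inoculum's density. Higher angles confine the dose to smaller footprints, and more infectious units per wetted area remain detectable for longer. The model could thus present drop geometry as a chemical effect.

Density must be calculated first. For volume V in microliters and the suspending liquid's contact angle θ, the footprint radius in millimeters follows from r³ = 3V sin³θ / [π(2 − 3cosθ + cos³θ)]. Density is the dose divided by πr².

The existing data cannot separate angle from density, because one fixes the other. Each coating therefore needs retesting at a common density and at one tenth of it, preferably with equal volumes held on equal areas. Plot log survival time against log density, and model the offsets between coatings. If all share one curve, there is little left for chemistry to explain. Evidence beyond plain and coated glass is limited, and drying speed may contribute, so drying times should accompany the results.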